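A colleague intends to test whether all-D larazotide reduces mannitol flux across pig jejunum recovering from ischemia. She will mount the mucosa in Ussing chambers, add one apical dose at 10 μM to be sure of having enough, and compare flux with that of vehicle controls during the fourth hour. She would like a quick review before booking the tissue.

The weak point is the assumption that the starting dose will still be there in the fourth hour. On this tissue, all-D larazotide sheds its terminal glycines and has a half-life of a little over an hour, only about double the L form's. Most could be gone before flux is measured. Not every lab gets the same result, so she needs a pilot.

She should run both forms at one concentration, on matched mucosa and without tissue, and sample at 0, 30, 60, 120 and 240 minutes. The LC-MS method must cover the parents and products shortened at either or both ends, because the main D fragment lacks an N-terminal glycine and the main L fragment lacks the C-terminal one.

A generous dose is no safeguard. The D form aids barrier recovery at 0.1 μM but has no clear benefit at 1 or 10 μM.

If the parent holds steady, she can keep her timing. If it falls as trimmed products rise, she should set the flux window by her measured half-life and test a dose range spanning 0.1 μM.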